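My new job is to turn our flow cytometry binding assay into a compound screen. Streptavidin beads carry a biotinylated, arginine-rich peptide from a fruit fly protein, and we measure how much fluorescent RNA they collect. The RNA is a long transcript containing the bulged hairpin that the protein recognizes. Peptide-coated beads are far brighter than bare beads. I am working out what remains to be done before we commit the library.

Bead fluorescence counts all captured RNA, whether or not it is held at the recognition site. A dense patch of basic peptide could hold a long RNA by charge alone, and a site-specific inhibitor would then look inactive. Bare beads cannot reveal that.

I therefore need to see the signal disappear for the right reasons. I will delete the bulge in one sample and replace the peptide's key arginines in another. Both should move median fluorescence toward that of bare beads. I will also add excess unlabeled wild-type peptide or hairpin, which should compete, and their unlabeled mutants, which should not.

If the beads stay bright, I will trim the RNA to the hairpin and try FLAG peptide on anti-FLAG beads. I will not count on biotinylating the RNA instead, because streptavidin formats can fail in either orientation. I am extrapolating from Tat-TAR TR-FRET, and antibody beads also crowd peptides together, so the replacement must face identical tests. I will tune brightness only among formats that pass.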